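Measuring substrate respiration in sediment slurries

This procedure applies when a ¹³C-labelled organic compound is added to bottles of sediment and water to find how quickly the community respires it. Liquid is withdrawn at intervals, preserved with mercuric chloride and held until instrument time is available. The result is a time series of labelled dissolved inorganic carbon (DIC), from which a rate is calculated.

Each reading combines ¹³CO₂ made in the bottle with any made afterwards in the vial. Mercury does not always prevent the latter, and neither autoclaved controls nor stored standards will expose it.

1. Split every withdrawal, including time zero. Seal 3 ml with at least 50 µl of saturated mercuric chloride, handled as hazardous waste. Immediately freeze 2 ml, unpoisoned, at −20 °C or colder, to record how much substrate was left at sampling.
2. Quantify labelled and unlabelled substrate in the frozen portion by GC-MS, since consumption limits possible respiration.
3. Acidify the sealed portion to release CO₂ for isotope analysis. Excess ¹³C is E = [DIC] × (sample ¹³C atom fraction − natural atom fraction).
4. Require E ≤ n × (S₀ − Sₜ), where n counts labelled carbons per molecule and S₀ − Sₜ is labelled substrate lost. Reject and report violations beyond combined measurement error, because the incubation cannot have supplied that carbon. Lower values are normal, so minor failures can escape.
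5. Regress accepted values on time, allowing for withdrawals, headspace and dilution. Divide by the substrate's labelled fraction, because native substrate is respired too.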